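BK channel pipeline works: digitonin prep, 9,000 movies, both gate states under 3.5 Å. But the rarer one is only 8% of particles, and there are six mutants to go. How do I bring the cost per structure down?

Your biggest saving is to enrich the rare state, since going from 8% to 30% gives the same particle count from about 2,400 movies. If it is open, raise calcium and magnesium, typically to as much as 10 mM each. If it is closed, lower calcium or use 2 to 5 mM EDTA. Let each mutant's conductance-voltage shift guide you, and keep conditions matched wherever you want to compare populations. Detergent may bias gating, so check each mutant's split in a short pilot against identically prepared wild type before budgeting its movies.

Before collecting more, reprocess random subsets of 2,000, 4,000 and 6,000 existing movies from scratch to find the smallest that answers your question. Gate position may be clear at 4 Å, even if side chains are not.

Then cut microscope hours by screening on a cheaper instrument, maximizing particle density, and using beam-image shift with several shots per hole if you don't already. Load several mutants per session, process live, and stop at your target rare-state particle count.

If a state stays scarce, pool datasets for focused classification, then reconstruct each mutant from only its own particles. Finally, consider whether all six need both states. Solving both for the two most informative mutants, and only the dominant state for the rest, may support the same conclusions.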